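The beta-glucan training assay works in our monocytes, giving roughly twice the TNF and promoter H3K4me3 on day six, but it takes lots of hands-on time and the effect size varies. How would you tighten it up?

I would standardise the starting cells and glucan, then use a 96-well TNF assay as the routine readout. Twofold is a respectable training effect, and much of the variation is probably between donors, so aim to reduce the technical noise around it.

1. Bank the cells. Isolate monocytes by one method, record purity and freeze single-use vials. Compare fresh and frozen once, then include a reference donor in every run.
2. Use one lot each of glucan, serum and LPS. Particulate glucan settles quickly, so vortex single-use aliquots and remix while dispensing.
3. Fix the schedule. Keep your working doses, or start with 100,000 cells per well and 1 to 10 µg/mL glucan for 24 hours. Wash once, feed on day three and restimulate on day six with 10 ng/mL LPS for 24 hours. Try 1 ng/mL too, since a saturating challenge can compress the difference.
4. Simplify handling. Use a multichannel, warm medium and triplicate wells, with PBS in the perimeter. Pipette gently against the wall, because uneven cell loss readily becomes a TNF difference.
5. Normalise to cell number. Count stained nuclei after collecting supernatants, since glucan can improve survival and raise TNF per well that way alone.
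6. Batch the readouts. Freeze supernatants and keep each donor's conditions on one ELISA plate. Reserve H3K4me3 for key experiments, collecting those cells before LPS.

To locate the remaining variation, run three banked donors on three occasions. Consistent donor rankings point to biology, whole runs shifting point to reagents or timing, and scattered triplicates point to washing or dispensing. If donors dominate, plan on at least six to eight, analyse paired log-transformed values and retain the weak responders.

If labour is still limiting, a no-wash TNF assay such as HTRF saves hours at a higher reagent cost. If ChIP is what forces you into large cultures, CUT&RUN needs far fewer cells, though it deserves one comparison alongside your current method.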